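Calling a marker "specific" means that it distinguished the things somebody examined. Change the tissue or the conditions, and other things may answer to it.

Immunologists, for example, use the surface protein CD14 to recognise monocytes and remove them from analyses. In the human liver, some killer T cells bear it too, probably borrowed from nearby cells. A routine cleanup therefore throws away some of the very cells under study.

Food microbiologists classify Listeria by a pattern of PCR bands. Certain strains have lost or acquired the relevant genes while keeping their surface antigens, and so are filed under the wrong serotype. The biology differs, but in both cases only independent identification reveals the mixture.

Now take a problem from skin research.

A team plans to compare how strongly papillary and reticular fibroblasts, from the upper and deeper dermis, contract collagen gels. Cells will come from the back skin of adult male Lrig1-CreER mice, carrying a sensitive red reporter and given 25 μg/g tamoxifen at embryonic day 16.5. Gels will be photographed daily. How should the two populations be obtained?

Sorting red from colourless cells is attractive, since Lrig1 is associated with the upper lineage. But it entrusts the whole classification to one tag, and anything else bearing that tag will be misfiled. Red reticular cells, like the liver T cells or the atypical Listeria, would land in the wrong group. Their behaviour would be attributed to papillary cells, possibly blurring a real difference.

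Such cells exist. Although sparse induction marks mostly the hair's erector muscle and dermal papilla, efficient induction at this age also marks reticular fibroblasts, abundant cells sheathing the follicle and occasional Sca1+ cells in the fat. Whether weak expression or later mixing is responsible is unknown. The team should section a pilot litter and measure the red share of PDGFRα+ fibroblasts in each compartment. If deep label is present, they should separate the layers by dissection before digestion, check for follicle carryover, and use Sca1 to help identify lower dermal cells.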